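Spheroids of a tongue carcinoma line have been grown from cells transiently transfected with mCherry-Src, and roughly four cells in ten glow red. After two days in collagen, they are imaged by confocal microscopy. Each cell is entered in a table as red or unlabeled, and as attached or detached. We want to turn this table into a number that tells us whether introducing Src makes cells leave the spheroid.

Unlabeled cells share junctions, matrix and medium with red cells, so a transgene can change the behavior of both.

Let D be detached cells divided by cells counted. Suppose both classes would detach at rate c with mCherry alone. Src adds a to the rate in red cells and b in unlabeled cells. With a red fraction f:

D(red) = c + a

D(unlabeled) = c + b

D(all) = c + fa + (1 − f)b

Subtracting unlabeled from red gives a − b. Whenever b > a > 0, this is negative although every group detaches more. The conclusion is reversed. Taking a ratio also fails, and dividing by the control's ratio, here 1, changes nothing.

The baseline must therefore be measured elsewhere. Grow separate mCherry-only spheroids of matching size and transfection efficiency. For each independent transfection, calculate D(Src) − D(control) for all cells, red cells and unlabeled cells. These give the overall effect, a and b, respectively. Report the overall effect first.

A positive b could also reflect faint or lost expression. Confirm it by mixing in separately labeled, never-transfected cells and scoring those.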